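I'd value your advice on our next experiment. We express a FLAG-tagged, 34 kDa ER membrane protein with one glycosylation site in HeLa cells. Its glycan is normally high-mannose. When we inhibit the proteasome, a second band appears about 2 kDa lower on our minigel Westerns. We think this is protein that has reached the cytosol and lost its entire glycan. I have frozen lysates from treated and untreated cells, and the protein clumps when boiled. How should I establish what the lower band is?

The alternative you must address is a tiny remnant, such as the single GlcNAc left by cytosolic ENGase. Both explanations predict a drop of roughly 2 kDa, so neither your ladder nor a PNGase F lane alone will decide it.

Make two references from your own protein. Endo H gives the version with one GlcNAc, and PNGase F gives the version without. Despite a difference of merely 0.2 kDa, the first can sit perceptibly above the second on a Western, because SDS binding, shape and charge influence mobility too.

1. Start with lysate from the untreated cells, whose ER form should be Endo H-sensitive. Denature it in 1% SDS at room temperature.
2. Divide it among a no-enzyme tube, an Endo H tube and a PNGase F tube. Add excess nonionic detergent before PNGase F, which SDS inhibits, and let both digestions finish completely.
3. Load them in that order, followed immediately by the inhibitor sample. Titrate loading so that your lower band and the references are equally fine and intense.
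4. Look for three reference heights: undigested on top, Endo H well below, and PNGase F just below that. Confirm the last gap on another run. This is the decisive control. If it is missing, try a longer gel, and make no claim about the last sugar meanwhile.
5. With the gap established, place your band. Matching PNGase F supports total deglycosylation, whereas running slightly behind it points to a remnant.
6. Treat the inhibitor sample with PNGase F as well. If the lower band itself falls, it carried N-glycan. If it stays, it could be bare, carry a resistant stub, or have shifted imperceptibly.

Single-sugar resolution has only qualitative support from one protein, so yours may not show it. PNGase F also creates an aspartate at the site, which could affect migration. Use mass spectrometry if you need the remnant identified.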